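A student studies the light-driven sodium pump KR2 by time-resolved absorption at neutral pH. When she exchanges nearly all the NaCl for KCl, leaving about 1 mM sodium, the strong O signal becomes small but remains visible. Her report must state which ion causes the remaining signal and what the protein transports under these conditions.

**Why is leftover sodium a doubtful explanation?**

At neutral pH, so little sodium produces hardly any O. The exchange also introduced abundant potassium, which KR2 pumps weakly at around 100 mM. Potassium is therefore the likelier source.

**Which comparison separates the two?**

She needs three buffers of equal pH and ionic strength, containing 110 mM sodium, 1 mM sodium plus potassium, and 1 mM sodium plus non-transported N-methyl-D-glucamine. The second signal minus the third estimates potassium's contribution. Because laboratories have not all reached the same answer, she should check that this difference grows with potassium at fixed sodium.

**If O vanishes in the third buffer, is KR2 pumping protons?**

That does not follow, since O amplitude can vary without transport varying. One proposal is that sodium-free O absorbs like the dark state and cancels in difference spectra. She should record stationary currents at low sodium across intracellular pH 6 to 9, alongside a known proton pump. A constant KR2 current argues against proton transport, except with very high affinity.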